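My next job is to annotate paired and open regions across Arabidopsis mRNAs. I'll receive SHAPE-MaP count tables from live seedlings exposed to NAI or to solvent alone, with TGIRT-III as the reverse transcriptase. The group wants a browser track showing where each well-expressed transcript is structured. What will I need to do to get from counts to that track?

Most people would start by subtracting background, scaling everything together and shading the troughs. I'd be especially tempted by troughs full of adenines, since that base generally lights up in SHAPE. Yet in seedlings with NAI and TGIRT-III, it is the weakest responder of the four. There isn't much evidence yet, so I want to see it in our tables.

I'll filter to a depth of 1,000 reads and make four panels, one per base, each showing cumulative raw rates for probe and solvent. No adenine shortfall means no special treatment.

Would a shortfall justify boosting adenine? Not by itself. The probe might modify it poorly, or the enzyme might miss its adducts, but it might also really be paired or covered by protein. Exposed, unpaired ribosomal positions are my test. If adenine trails there too, the assay is the likely source.

Smoothing won't rescue me, because an average inherits its bases. If the shortfall appears, I'll build a second track without adenines and shade the troughs that both tracks share.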